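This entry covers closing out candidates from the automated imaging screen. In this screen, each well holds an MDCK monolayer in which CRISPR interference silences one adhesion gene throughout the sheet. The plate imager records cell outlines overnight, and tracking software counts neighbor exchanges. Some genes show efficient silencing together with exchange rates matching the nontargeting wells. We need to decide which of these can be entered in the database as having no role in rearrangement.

1. Enter these genes as "normal under uniform silencing; neighbor differences untested." Lowering adhesion everywhere can leave competing junctions balanced, and repeat wells share that blind spot.
2. Seed a labeled minority of silenced cells among controls, and also the reverse, to create unequal neighbors. Include labeled controls among unlabeled controls to expose labeling effects.
3. Assign a knockdown status to all four cells around each shrinking junction and to every cell touching them. The protein may work at the group's perimeter.
4. Split events by whether silenced cells are losing contact, gaining it or bordering the group, and by whether one or both partners are silenced. This matters most, because a well average dilutes position-specific defects.
5. After the normal completion time, calculate (unchanged + stalled + missorted groups) / groups scored for each class. Compare with all-control groups in that well and with fully silenced sheets, to isolate the effect of mixing.
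6. Accept a stronger negative only when all classes are well sampled and normal. Confirm positives with another guide, since support for this mechanism is narrow and comes from fly retina.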